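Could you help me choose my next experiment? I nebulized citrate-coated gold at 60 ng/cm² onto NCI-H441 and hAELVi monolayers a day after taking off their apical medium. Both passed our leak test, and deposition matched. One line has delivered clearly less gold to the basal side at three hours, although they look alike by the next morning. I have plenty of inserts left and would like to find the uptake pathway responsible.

Most people would reach for endocytosis inhibitors, but that assumes both monolayers met the same exposure. After a day in air, one may carry several times more fluid, which dilutes the gold and lengthens its journey.

Start by measuring that fluid. At your usual dosing time, collect it from about ten unrinsed spares per line. Ten times the microliters recovered, divided by the area in cm², gives depth in µm. Films under roughly 10 µm need confocal imaging or an upper bound. Add your nebulizer's measured contribution. At your dose, 600 divided by this total depth gives the starting concentration in µg/mL.

Then repeat the time course, washing the undersides and changing plates straight after dosing. At each harvest, pool two apical rinses and analyze them apart from the cells and basal medium. If your lagging line is the wetter one and its gold lingers in the rinses, suspect the fluid.

That explanation is not established, so match the depths, repeat your leak test, and see whether the delay survives. If it does, try the inhibitors.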